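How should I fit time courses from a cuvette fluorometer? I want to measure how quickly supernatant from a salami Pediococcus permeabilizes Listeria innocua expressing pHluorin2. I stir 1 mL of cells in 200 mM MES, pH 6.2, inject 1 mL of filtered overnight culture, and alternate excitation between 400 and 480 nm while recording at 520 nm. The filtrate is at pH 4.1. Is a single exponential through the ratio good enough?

Best answer: First establish that the trace follows permeabilization. Your injection delivers acid and lactate, which together can suppress the fluorescence and flatten both excitation peaks, even at that MES concentration. This depends on the mixture, so a cuvette offers no protection. With the peaks gone, a falling ratio does not prove damage, and a steady one does not prove intact cells.

Titrate the filtrate to pH 6.2 with NaOH and record again, adding 440 nm to the excitation cycle. Keep cycles short relative to the response. At each time point, require F400 − 2 × F440 + F480 to be positive, meaning that the dip between the peaks remains. Permeabilization at pH 6.2 preserves that dip. If a run fails, measure the cuvette's pH and redo it.

Record sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer filtrates too. Convert valid ratios to percent intact with 100 × (R − Rnisin)/(Rmedium − Rnisin), then try your exponential and inspect the residuals.

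Evidence for this flattening is limited, so take full excitation scans with raw and adjusted filtrate to see what yours does.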